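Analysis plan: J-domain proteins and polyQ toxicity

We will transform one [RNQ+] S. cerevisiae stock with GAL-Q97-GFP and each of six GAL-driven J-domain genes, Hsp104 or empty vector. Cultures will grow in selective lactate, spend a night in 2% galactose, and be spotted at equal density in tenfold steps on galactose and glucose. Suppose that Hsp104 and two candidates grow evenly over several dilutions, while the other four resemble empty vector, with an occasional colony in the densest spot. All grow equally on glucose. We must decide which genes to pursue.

Score each candidate against the empty vector on the same galactose plate, and take the result at face value. Record the last dilution with even growth, and call a hit wherever that growth extends beyond the vector's. The matching glucose spots show that comparable numbers of viable cells were applied.

Sparse growth can conceal a suppressor when cells go straight from lactate onto the plate that first induces both Q97 and the candidate. Under those conditions even Hsp104 produces only isolated colonies, and an overnight galactose preculture is needed to see uniform rescue. Every culture in this design, including the vector, will already have had that night, and Hsp104 grows evenly. The four poor growers will therefore have had a fair test. Their occasional colonies match the control and count as background.

Under the supposed outcome, we will report those four as showing no suppression in this assay. The two evenly growing candidates will be reported as hits and taken forward.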